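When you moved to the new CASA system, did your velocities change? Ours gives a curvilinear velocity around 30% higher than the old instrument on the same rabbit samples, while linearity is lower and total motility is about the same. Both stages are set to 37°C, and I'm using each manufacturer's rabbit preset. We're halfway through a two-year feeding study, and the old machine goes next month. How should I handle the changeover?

Run both machines side by side now, while you can. I have no changeover of my own to report, but your pattern strongly suggests a higher frame rate on the new system. More frames capture more of the head's sideways movement, raising curvilinear velocity (VCL) and lowering linearity while barely changing straight-line velocity (VSL).

Compare VSL and the presets' frame rates, then try the new machine at the old rate and track duration. If the gap remains, check tracking and smoothing settings. If VSL also differs, check chamber depth and actual sample temperature.

Lock the settings and measure 30 to 40 ejaculates on both instruments, covering every diet group and the full quality range. Use the same dilution and chamber type, alternating which goes first. Examine Bland-Altman plots and, where needed, fit a Deming regression for each variable rather than applying a blanket 30% correction.

Switch all groups on the same date and include instrument in your model. Diet comparisons should survive, but changes over time will depend on that calibration. Analyse any variable that converts poorly separately for each period, paying particular attention to progressive motility, whose cutoffs often differ between presets.

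Before the old machine leaves, export its settings, videos and individual track data.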